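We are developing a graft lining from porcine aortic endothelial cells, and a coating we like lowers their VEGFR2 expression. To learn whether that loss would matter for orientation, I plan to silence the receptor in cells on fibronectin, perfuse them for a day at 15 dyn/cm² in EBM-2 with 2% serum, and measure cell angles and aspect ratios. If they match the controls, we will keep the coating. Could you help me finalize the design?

A quick negative result could clear the coating when the cells tolerate VEGFR2 loss only in that perfusate. HUVECs lacking the receptor orient and stretch normally in EBM-2 with 2% serum, although flow phosphorylates it in control cells there. In M199, with or without growth supplements, they need it for both responses. This rests on narrow evidence and is not established for pig aortic cells, so check it directly.

Split each animal's cells between EBM-2 and M199, both containing 2% serum. Within each, include nontargeting, VEGFR2 and Tie-2 siRNAs, and verify depletion. Tie-2 is required in both media in HUVECs, making it a sensible candidate positive control, but watch for detachment in low-serum M199.

Introduce the perfusates four hours ahead and apply identical shear for 24 hours. Stain VE-cadherin and fit ellipses to over 500 cells across at least five fields per channel. Summarize major-to-minor axis ratios and parallel and perpendicular fractions by channel, then test whether the silencing effect differs between media.

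A defect in either medium keeps the concern open. Neither outcome establishes what happens in an implanted graft.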